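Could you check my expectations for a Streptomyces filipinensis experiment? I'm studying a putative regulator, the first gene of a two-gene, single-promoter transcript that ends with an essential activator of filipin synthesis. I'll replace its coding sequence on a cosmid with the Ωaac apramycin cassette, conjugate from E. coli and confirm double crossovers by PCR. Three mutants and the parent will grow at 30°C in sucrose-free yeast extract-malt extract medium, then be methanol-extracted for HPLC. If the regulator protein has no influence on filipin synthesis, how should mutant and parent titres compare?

At first sight, removing a protein that has no influence on filipin synthesis should leave the titre the same as the parent's.

That requires the downstream gene to be expressed normally, and here it won't be. Omega cassettes such as Ωaac are flanked by transcriptional terminators and translational stops. You are placing one between the operon's only promoter and an essential activator, so transcription will end in the cassette, whichever way it faces. With no promoter of its own, the activator will be largely or completely silenced, and the biosynthetic genes that depend on it will stay off.

Three independent mutants guard against stray mutations picked up during construction, but all three will share this polar effect. PCR will confirm the intended replacement without revealing the lost expression.

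To test the regulator itself, make an unmarked, in-frame deletion that preserves the promoter and the activator's ribosome-binding site, then check the activator transcript by RT-qPCR. Alternatively, complement your Ωaac mutants with each gene separately, alongside an empty-vector control. If the regulator is irrelevant, expressing the activator alone should restore production, while the regulator alone should not.

With the present design, expect all three mutants to make little or no filipin while the parent produces normally, even though the regulator protein plays no part.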